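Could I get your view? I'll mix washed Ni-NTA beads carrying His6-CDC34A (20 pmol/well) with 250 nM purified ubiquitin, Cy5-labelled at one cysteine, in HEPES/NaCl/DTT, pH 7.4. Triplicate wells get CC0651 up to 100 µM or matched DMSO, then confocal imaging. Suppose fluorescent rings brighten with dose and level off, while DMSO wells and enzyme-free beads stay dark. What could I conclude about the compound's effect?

You could conclude that CC0651 promotes noncovalent binding of ubiquitin to CDC34A, in a dose-dependent and saturable way.

My first thought is whether the rings could brighten without that interaction. The compound might make labelled ubiquitin aggregate or stick to the resin, but then the enzyme-free beads would light up too, and they don't. A small molecule like this shouldn't fluoresce in the Cy5 channel, and the matched DMSO wells cover the solvent. There is no E1 or ATP, so you aren't seeing thioester formation either.

The dark DMSO wells make sense because free ubiquitin binds an E2 only weakly, and 250 nM would give very little occupancy. Stabilising that contact draws ubiquitin onto the enzyme in the bead's outer layer, giving a ring. Levelling off is what you'd expect as the compound's site fills.

Fit the curve and report the midpoint as an EC50 for ubiquitin recruitment under these conditions. That describes assembly of the three-part complex, while any effect on ubiquitin transfer would come from an activity assay.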